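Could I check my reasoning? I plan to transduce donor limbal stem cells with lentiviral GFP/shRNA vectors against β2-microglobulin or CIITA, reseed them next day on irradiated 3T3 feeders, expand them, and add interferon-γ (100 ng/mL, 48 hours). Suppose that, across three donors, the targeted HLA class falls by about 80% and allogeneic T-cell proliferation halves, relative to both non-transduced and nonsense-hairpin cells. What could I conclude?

Your knockdown cells differ from non-transduced cells in several ways besides HLA: they have encountered virus, carry an integrated vector, and express GFP and a hairpin. Any of these might slow growth or encourage differentiation, changing how well the cells stimulate T cells. However, the nonsense-hairpin cells share those burdens. If the procedure were enough to cut HLA by 80% or halve proliferation, they should also fall well below the non-transduced cells. Seeing the same reduction against both controls makes that explanation unlikely. Toxicity peculiar to one hairpin would not cancel, but it would have to be substantial and happen to mimic the expected effect of the knockdown. Nothing you describe points to that.

Feeder carry-over is another possible difference if the cultures expand unequally. Yet all groups receive the same irradiated 3T3 cells, which carry no HLA and respond poorly to human interferon-γ. They are very unlikely to account for half of the T-cell response. The interferon treatment is also shared, so it tests whether silencing holds when HLA expression is being driven upwards.

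You could therefore conclude that silencing β2-microglobulin or CIITA reduces HLA class I or class II, respectively, in expanded limbal cultures under inflammatory stimulation, and makes them less stimulatory to allogeneic T cells in vitro. A halving is quite consistent with an 80% knockdown, because residual HLA and the untargeted class remain available for recognition. That conclusion doesn't depend on every cell remaining a stem cell. To claim preserved stemness as well, you would need evidence such as colony-forming efficiency and p63α expression, while improved graft survival would need a transplantation experiment.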